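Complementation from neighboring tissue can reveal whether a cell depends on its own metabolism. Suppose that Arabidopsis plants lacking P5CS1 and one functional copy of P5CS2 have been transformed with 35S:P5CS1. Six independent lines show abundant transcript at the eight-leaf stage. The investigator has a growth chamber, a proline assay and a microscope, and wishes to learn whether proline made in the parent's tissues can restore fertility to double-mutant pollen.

The decisive requirement is that the extra proline be present while pollen develops. It seems sensible to avoid stress, since salt alters proline metabolism and can injure pollen. However, 35S:P5CS expression can collapse around flowering, apparently by silencing, leaving proline at the mutant level. Plain watering then biases the test against rescue, while discarding silenced lines may leave none. Mild salt can restore floral proline without evidently adding to pollen defects.

1. Apply 100 mM NaCl (5.84 g per liter) twice a week from the onset of flowering to the end of the experiment, however strongly the rosettes expressed.
2. Raise wild type, untransformed mutants and transgenics under both watering regimes. Salt has effects of its own, including induction of native P5CS1 where it is functional, so salted untransformed mutants are the essential comparison.
3. Determine free proline in three or more inflorescence samples per group, and ideally in stage 9–10 anthers and pollen separately. Failed rescue is informative only if salted transgenics clearly exceed salted mutants and approach unstressed wild type.
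4. Examine flowers that developed under treatment. Lower the dose if salted wild-type pollen is abnormal, and use a promoter-GUS reporter to confirm that salt has not moved the promoter's activity to other tissues.
5. Pollinate wild-type pistils and genotype the progeny. Without rescue, expect nearly half the pollen to be aberrant and p5cs2 transmission to be under 1%. Complete rescue means almost no aberrant grains and 50% transmission.
6. Include a pollen-specific driver as a positive control, and a tapetum driver before generalizing about surrounding tissues. Proline in the flower need not reach pollen, so 35S may fail where tapetal expression gives partial rescue.

This regime comes from one group's work, has no established mechanism and may not be optimal. Verify recovery in each line, and do not assume that it extends to unrelated transgenes. Salt is unnecessary where floral expression and proline remain high unaided.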